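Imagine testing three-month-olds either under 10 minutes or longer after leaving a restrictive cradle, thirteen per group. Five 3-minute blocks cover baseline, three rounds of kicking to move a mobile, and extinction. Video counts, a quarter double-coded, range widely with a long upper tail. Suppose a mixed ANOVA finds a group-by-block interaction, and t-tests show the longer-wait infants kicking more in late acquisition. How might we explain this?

Let's draw two curves across the five blocks, with the longer-wait curve pulling ahead late in acquisition. Before explaining that gap, we should ask whether a few vigorous kickers could have made it, given skewed counts and thirteen infants per group.

An extreme infant raises the group mean, but also raises the variance we divide by. If one baby supplies the whole difference, t comes out near one, short of significance. With equal group sizes and similar skew, these tests usually lose power rather than invent effects. We would need several high kickers in the same group, which starts to look like a real difference. Unequal variances across blocks can make the interaction somewhat too generous, so we'd apply a sphericity correction and check individual curves or a negative binomial mixed model. We'd expect the pattern to survive.

Next, could the longer-wait babies just be more active? A constant advantage would show at baseline and wouldn't itself give an interaction. A gap that emerges while kicking moves the mobile fits a stronger response to the contingency, provided baselines are similar. Growing excitement could contribute too, so more kicking needn't mean better learning ability.

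Our likeliest explanation is a short-lived after-effect of the cradle. Infants just released may be calmer, drowsier or slower to get their legs going, so they generate fewer kicks, get less feedback from the mobile, and build up the response more slowly. Those who have had time to move freely are readier to exploit the connection. That speaks to their state at testing and doesn't show lasting harm from cradling.

To separate learning from vigour, we'd compare the tethered and free legs, look at kicking relative to baseline during extinction, and code alertness from the videos. Then we'd assign the waiting time at random, matching time since sleep and feeding.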